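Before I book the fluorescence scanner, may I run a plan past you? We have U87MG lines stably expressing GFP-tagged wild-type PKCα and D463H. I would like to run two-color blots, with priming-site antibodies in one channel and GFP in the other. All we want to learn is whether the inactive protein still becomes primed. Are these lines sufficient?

Yes, they are. A second mutant earns its place when you ask whether a cellular function needs catalysis, because equally inactive versions can differ in other respects. Results there vary by lab, so you would check both against wild type at equal expression in your cells.

Your question stops at priming, which D463H and D463N undergo to a similar degree in U87MG. Harvest untreated cultures with phosphatase inhibitors, calculate the phosphosite-to-GFP ratio at the fusion band, and compare mutant with wild type. Book the scanner and use the lines you have.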